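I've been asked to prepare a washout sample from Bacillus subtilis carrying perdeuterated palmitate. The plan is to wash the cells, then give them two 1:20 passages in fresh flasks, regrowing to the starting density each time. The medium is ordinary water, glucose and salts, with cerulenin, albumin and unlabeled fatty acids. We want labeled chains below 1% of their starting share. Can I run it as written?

I'd be trusting a dilution sum to describe a membrane, and that sum fails if the departing molecules are topped up. With native chains, clearance and adaptation can take five to eight passages instead of two, possibly because cells keep making a little under cerulenin.

Could anything top up perdeuterated chains? Washing removes the old feed, and the new water, glucose and fatty acids hold only natural traces of deuterium. Even with no inhibition at all, the cells couldn't make more. Inheritance is the sole source, so 400-fold growth leaves about 0.25% at most. I'll run the two passages as written.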